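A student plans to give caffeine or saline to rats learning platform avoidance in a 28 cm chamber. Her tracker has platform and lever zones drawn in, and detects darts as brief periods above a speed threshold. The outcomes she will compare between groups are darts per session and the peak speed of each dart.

Question 1: When should darts be analysed with and without an extra second on each side?

Answer: Do this when zone labels are used to infer where animals go, because the added track can change which group differences are detectable.

Question 2: Does that concern reach her outcomes?

Answer: It does not. She is measuring number and peak speed, and neither depends on a dart's origin or destination.

Question 3: How should she proceed?

Answer: She should count the unextended darts, take each maximum between onset and offset, summarise per rat and compare treatments.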